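When a test can be passed with a fraction of normal function, passing it does not show that function is normal.

A Borrelia mutant that infects ordinary mice poorly can reach the same numbers as its parent in immunodeficient mice. Both probably approach the most that the host will carry. Injecting tenfold fewer bacteria can expose a large defect.

Similarly, mice with a receptor deleted from many neurons of a brain region can behave normally, possibly because the unaffected neurons are enough. Only recording from single cells reveals how much is missing. In each case, success conceals a substantial deficit.

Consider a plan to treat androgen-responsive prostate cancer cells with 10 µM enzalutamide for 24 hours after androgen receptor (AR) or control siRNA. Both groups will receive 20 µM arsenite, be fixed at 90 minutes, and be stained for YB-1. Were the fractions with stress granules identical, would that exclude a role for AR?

This plan also judges by eventual success. The dose is gentle, but the long wait is as forgiving as a large inoculum or an easy task. Knockdown cells catch up, and their defect would be missed. Unlike the infection, then, this experiment needs its clock changed.

Keep the combined mild stress, since enzalutamide sensitizes these cells to 20 µM arsenite, and confirm that each alone leaves granules at background. Do not raise the dose to hurry things: above about 100 µM the difference disappears, probably because strong stress overrides AR's help. Fix parallel wells at 30, 60 and 75 minutes. Expect fewer positive knockdown cells at the first two times and convergence around the third, and describe this as a delay.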